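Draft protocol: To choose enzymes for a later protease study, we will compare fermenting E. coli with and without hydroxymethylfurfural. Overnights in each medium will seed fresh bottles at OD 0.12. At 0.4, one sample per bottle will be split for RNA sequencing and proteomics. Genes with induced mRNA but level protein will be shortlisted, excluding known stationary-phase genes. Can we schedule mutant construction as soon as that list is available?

Comments: Mismatched RNA and protein sampling times would be the usual worry, but splitting one sample settles that.

More important is how little growth separates preculture from measurement, because cells enter an assay shaped by how they were kept. Heart fibroblasts grown sparsely, for example, later give weakened calcium responses to a hormone, for reasons still unknown.

Here the overnights supply 30% of the harvested biomass. The untreated one accumulates acetaldehyde and can induce detoxification genes more strongly than the treated one, flattening later protein ratios and suggesting degradation where there is none.

Your shortlist may therefore contain proteins that the control inherited. Neither matched media nor your gene filter prevents this. Since the evidence is indirect, schedule a check before construction.

1. Freeze both inocula and measure shortlisted proteins in each.
2. Calculate the doublings needed as log2[(C − 1)/0.1], where C is the control inoculum's level relative to steady growth. Twentyfold requires about eight.
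3. Resample after that much exponential growth, and build mutants only for mismatches that persist.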